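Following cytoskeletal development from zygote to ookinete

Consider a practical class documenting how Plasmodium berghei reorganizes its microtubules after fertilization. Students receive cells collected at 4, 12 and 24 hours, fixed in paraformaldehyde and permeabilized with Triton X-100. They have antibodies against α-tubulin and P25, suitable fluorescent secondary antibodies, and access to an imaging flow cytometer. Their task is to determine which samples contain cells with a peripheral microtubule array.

Any comparison between stages depends on the label reaching its target in each one. This condition can fail when unfixed parasites are stained with Tubulin Tracker Deep Red. Early zygotes admit that probe, while intact mature ookinetes show almost nothing, and brief lysophosphatidylcholine exposure recovers signal in only a portion of them.

The class's cells have already been fixed and opened with detergent. They need no additional treatment, and standard immunofluorescence is the correct procedure.

Block the samples, incubate with the primary antibodies, wash, apply the secondary antibodies and wash again. Filter the suspensions and acquire them under the same settings. Identify parasites by P25, divide them by circularity and aspect ratio, and only then score the tubulin pattern. For each collection time, record the proportion showing a peripheral array.

Reports of stage-dependent staining differ between laboratories, so confirm that the preparation works locally. Normal elongated ookinetes should show peripheral tubulin, and a control lacking the tubulin antibody should not. With those checks satisfied, the patterns can be read in the ordinary way.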